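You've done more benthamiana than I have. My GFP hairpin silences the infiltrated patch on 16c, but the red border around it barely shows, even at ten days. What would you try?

I'd look at it under magnification before changing the construct. Short-range spread covers only about 10 to 15 cells, so even a good border is a thin line, and with a hairpin it merges into a patch that is itself turning red. The familiar sharp ring comes from infiltrating sense GFP, where it stands out against a bright green patch. Your patch silences, so the hairpin works.

Outline the wet area with a fine marker straight after infiltration, then look for red beyond that line at about 7, 10 and 14 days. Use a fluorescence stereomicroscope with a long-pass GFP filter, since a band-pass filter hides the red chlorophyll signal. Failing that, take close-up photographs in a dark room with a strong UV lamp and a yellow filter.

If the border really is weak, I'd try younger plants next. Use those about three to four weeks old and leaves that are still expanding, because older leaves tend to show spread poorly. Check that uninfiltrated leaves are bright green, as dim GFP leaves little contrast. Keep the plants at a steady 22 to 24 °C under moderate light, since cold weakens silencing and heat hampers the Agrobacterium.

Then try the hairpin at OD600 0.2, 0.5 and 1.0 in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone, rested for two to three hours. Make small, well-separated patches between the main veins, and back off if they yellow or collapse. Leave out P19 or any other suppressor, and check that your vector doesn't carry one.

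The most useful control is 35S:GFP on the opposite half of the same leaf, with an empty vector patch nearby. If sense GFP gives a ring, your plants and imaging are fine, and you can mix it with the hairpin or use it alone as the trigger. If neither gives one on young leaves, try fresh homozygous 16c seed in another growth chamber.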